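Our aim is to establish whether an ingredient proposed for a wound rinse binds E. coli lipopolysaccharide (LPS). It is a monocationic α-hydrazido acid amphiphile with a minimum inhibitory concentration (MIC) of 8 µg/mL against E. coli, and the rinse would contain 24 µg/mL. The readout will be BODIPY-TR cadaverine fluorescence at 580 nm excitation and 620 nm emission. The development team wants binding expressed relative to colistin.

Most analysts would begin at the rinse concentration, expecting the largest signal there. However, 24 µg/mL is three times the MIC, and this class gives fluorescence that peaks near the MIC and then declines. A weak reading there could lead us to discard a good binder.

We will therefore test 1, 2, 4, 8, 16 and 32 µg/mL, each with and without LPS. Readings (F) with LPS will be converted to 100 × (F − F0)/(Fref − F0), using LPS plus probe for F0 and the same mixture with 60 µg/mL colistin for Fref.

All doses will be retained if the response climbs or levels off while the LPS-free signal holds steady. A downturn confined to the LPS samples will restrict analysis to doses below the peak. A downturn in both series will call for lower doses or a different assay.

Should material be too scarce for both series, we will first try 1, 2, 4 and 8 µg/mL and inspect the curve. The team will receive every point, with binding judged from the rising portion and any declining points left out of the fit.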